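Abundant selenite in an extract of saline-washed algae seems to show that the cells store this selenium salt. Yet some was never inside them. It stays on their surfaces through the rinses and enters the extract with their contents. Washing with phosphate lowers it, probably by competing for binding sites.

Antibodies selected on cultured cells can be misread too. The cells lay down a matrix around themselves, and antibodies that grip this deposit are scored as recognising the cells, unless first removed on matrix alone. In each case, something outside the cell is attributed to it.

Worked case.

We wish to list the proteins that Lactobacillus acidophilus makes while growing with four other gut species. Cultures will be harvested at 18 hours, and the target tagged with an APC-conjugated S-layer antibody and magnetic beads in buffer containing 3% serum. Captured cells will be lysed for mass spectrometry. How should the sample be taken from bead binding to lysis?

A lysate pools everything recovered, so it keeps no record of what was inside and what was attached. The counterparts of surface selenite and matrix are other bacteria, which can adhere to the target however specific the antibody. Their conserved peptides could be assigned to L. acidophilus, lengthening its list falsely. Column washes, like saline, leave them in place. The releasing agent must differ, however, because these attachments appear to involve proteins.

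Wash the bead-bound cells and remove all supernatant, since serum inhibits trypsin. Incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, load the column, wash three times and elute off the magnet. This can free the neighbours while preserving fluorescence and capture. As that is known for just one strain and antibody, verify recovery by cytometry and purity by plating and sequencing. Trypsin probably trims the target's surface proteins too, so wash in protein-free buffer before lysis and include an identically treated pure culture.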